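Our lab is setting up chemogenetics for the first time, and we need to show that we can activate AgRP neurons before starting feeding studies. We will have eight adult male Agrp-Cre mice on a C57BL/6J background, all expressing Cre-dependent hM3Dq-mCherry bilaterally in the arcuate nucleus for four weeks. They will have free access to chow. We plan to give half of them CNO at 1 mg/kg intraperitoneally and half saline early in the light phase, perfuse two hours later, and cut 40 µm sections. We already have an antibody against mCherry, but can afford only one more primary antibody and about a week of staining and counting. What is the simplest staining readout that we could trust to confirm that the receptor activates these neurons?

What would I reach for first? I would stain for c-Fos in mCherry-positive cells, since hM3Dq signals through Gq to raise calcium and firing, which induces Fos. The question is whether anything here would break that link or hide the difference.

Could the controls already be strongly positive? Fasting induces Fos in AgRP neurons, but these mice have free access to chow and are tested early in the light phase, when activity should be low. Injection stress is shared by the saline group.

Could eating after CNO erase the signal? Food normally inhibits these neurons quickly, but the receptor supplies sustained excitation, and Fos protein outlasts the activity that induced it. Two hours is a suitable interval, and four weeks allows ample receptor expression.

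Could CNO act without the receptor, through conversion to clozapine? This design cannot formally exclude that, but at 1 mg/kg it is an unlikely explanation for strong induction concentrated in mCherry-positive cells. Receptor-negative controls matter more for the later feeding studies.

Are four mice per group enough? For the large difference expected, they should be, with each mouse counted as one observation.

What would I do, then? I would buy a c-Fos antibody validated for mouse brain, raised in a different species from the mCherry antibody, and double-stain three or four matched arcuate sections per mouse. The readout would be the percentage of mCherry-positive cells with a Fos-positive nucleus. I am highly confident that most will be positive after CNO and only a small minority after saline.

My one precaution concerns counting. Because the fusion protein labels membranes and processes, a neighbouring nucleus could be assigned to the wrong cell in a 40 µm section, so I would score thin optical sections, blind to treatment.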